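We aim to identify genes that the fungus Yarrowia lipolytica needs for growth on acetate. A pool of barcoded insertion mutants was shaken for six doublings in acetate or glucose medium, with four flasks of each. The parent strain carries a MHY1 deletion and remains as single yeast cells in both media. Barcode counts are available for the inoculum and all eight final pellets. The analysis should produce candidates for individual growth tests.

**Suitability of the samples.** The existing pellets will be analyzed as an ordinary liquid competition. Switching to agar and collecting fresh conidia is advisable for pools that grow as mycelium, where replicates can barely agree, perhaps because early luck becomes fixed in connected hyphae. Our strain stays unicellular in both media. Its descendants separate and remix throughout growth, so the culture format needs no change.

**Estimation.** We will exclude sparsely read barcodes and insertions near gene ends, add a small pseudocount, and convert counts to proportions. Each barcode's fitness will be log2(pellet proportion/inoculum proportion). Averaging these values will give one score per gene per flask.

**Routine checks.** We will plot replicate scores against one another and confirm that glyoxylate cycle mutants, where represented, decline on acetate.

**Candidate selection.** We will test acetate scores against glucose scores, controlling the false discovery rate at 5%. Candidates must be depleted relative to both glucose and the inoculum, which separates acetate defects from general slow growth. Genes with several concordant insertions will enter individual liquid growth tests first.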